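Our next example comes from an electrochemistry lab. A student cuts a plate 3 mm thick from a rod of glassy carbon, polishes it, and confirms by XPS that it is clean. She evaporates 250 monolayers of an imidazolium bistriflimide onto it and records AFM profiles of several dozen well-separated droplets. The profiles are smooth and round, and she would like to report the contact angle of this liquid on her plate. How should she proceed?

Ordinarily we fit the profiles and assign the angle to carbon, which can mislead when the carbon is a thin evaporated coating. An ionic liquid can shift such a coating and end up on the support beneath. But her plate is solid glassy carbon, three millimeters through. It has no film to lift and no second material to uncover, so the ordinary analysis is right. She should fit spherical caps, take each height H and base radius a, calculate θ = 2 arctan(H/a), and report the mean and spread along with the dose.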